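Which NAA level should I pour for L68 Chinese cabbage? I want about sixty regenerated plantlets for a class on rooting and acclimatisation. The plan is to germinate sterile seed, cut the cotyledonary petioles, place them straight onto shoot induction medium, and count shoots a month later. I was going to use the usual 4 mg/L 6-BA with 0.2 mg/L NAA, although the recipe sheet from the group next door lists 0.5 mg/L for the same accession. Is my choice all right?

Yes, pour 0.2 mg/L. Your petioles go directly from the seedling to induction medium and never meet Agrobacterium, and that settles the matter.

The higher figure belongs to transformation work. Inoculation and co-cultivation take away around one to two thirds of the shoots, and L68 explants that have been through them do about a quarter better on 0.5 mg/L NAA than on 0.2 mg/L. That is also the setting in which germinating the seed on 50 µM tenoxicam wins back some of the loss, when L68 is inoculated with GV3101 and grown without selection. Your neighbours' sheet may well be written for inoculated tissue.

You have no such loss to repair, and borrowing their auxin level would hurt. In uninoculated L68, 0.5 mg/L NAA cuts the shoot number nearly in half.

Germinate on your ordinary medium, cut the petioles at 4–5 days, and count shoots after 25–30 days. Start some spare explants to cover contamination and rooting failures, and go ahead with 4 mg/L 6-BA and 0.2 mg/L NAA.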